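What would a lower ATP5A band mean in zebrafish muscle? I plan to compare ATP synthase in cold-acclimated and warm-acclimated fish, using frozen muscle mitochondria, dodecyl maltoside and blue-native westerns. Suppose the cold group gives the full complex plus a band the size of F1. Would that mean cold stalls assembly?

That band alone wouldn't establish it. Some dodecyl maltoside extracts of frozen mammalian material show free F1 on blue-native gels, probably released by the Coomassie. In fish, treat that as a risk to check. Divide one extract, load equal protein on blue-native and high-resolution clear-native gels, and probe both for ATP5A. If F1 is similarly abundant relative to holoenzyme, look to the muscle or its freezing and extraction. If its share falls on clear-native, suspect a blue-native artefact and try the whole clear-native protocol first for comparing your fish.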